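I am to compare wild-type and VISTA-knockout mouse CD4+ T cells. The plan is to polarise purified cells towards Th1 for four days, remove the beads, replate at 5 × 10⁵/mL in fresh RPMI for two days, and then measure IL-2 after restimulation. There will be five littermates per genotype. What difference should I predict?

The comparison assumes that my controls still carry the protein after two days in a new environment. Genotype only guarantees that they can make it. Whenever expression depends on how cells are kept, ordinary maintenance can turn a positive control into something very like the negative one.

The replating is my concern. Activated mouse CD8+ cells can upregulate VISTA and hold it for at least 72 hours in dense culture, yet lose it from the surface within a day below about 3 × 10⁶/mL. I would be sixfold under that. If CD4+ cells behave similarly, any difference that needs surface VISTA during restimulation will shrink, and I could decide that it does nothing in Th1 cells, or that activation switches it off.

That is only a suspicion, since the mechanism is unknown and the effect hasn't been established in CD4+ cells. My prediction will have to wait for a pilot.

I'll seed wild-type blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL in the 96-well plates intended for the assay. I'll stain before reseeding, at 24 hours and at the endpoint, with knockout cells defining background. If density matters, the sparse wells should fade while the crowded ones stay positive. I will then run both genotypes at the lowest density that preserves wild-type staining and viability.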